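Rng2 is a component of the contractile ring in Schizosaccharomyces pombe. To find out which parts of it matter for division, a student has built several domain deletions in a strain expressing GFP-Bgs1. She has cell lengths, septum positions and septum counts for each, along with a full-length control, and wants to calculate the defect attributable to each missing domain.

The usual calculation subtracts the tagged control from the tagged mutant, which fails if the tag affects them differently.

Consider how a defect frequency arises. Untagged controls have a baseline B, the mutation adds M, the tag adds T, and their combination adds an interaction I. Tagged controls therefore show B + T, while tagged mutants show B + M + T + I. Subtraction leaves M + I. Only an untagged pair isolates M, so:

I = (tagged mutant − tagged control) − (untagged mutant − untagged control).

Negative I means suppression, and positive I means aggravation. In pxl1Δ cells, GFP-Bgs1 lessens ring sliding and septation defects, so a mild tagged phenotype probably understates Pxl1's role. The fusion reportedly also helps rng2 cells lacking the IQ motifs, so an important domain could look dispensable here.

For other alleles, suppression needs testing. Build all four strains for each deletion, match their other markers, and score septa with Calcofluor White. Report M as the domain's effect, and give I with a confidence interval across replicates.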